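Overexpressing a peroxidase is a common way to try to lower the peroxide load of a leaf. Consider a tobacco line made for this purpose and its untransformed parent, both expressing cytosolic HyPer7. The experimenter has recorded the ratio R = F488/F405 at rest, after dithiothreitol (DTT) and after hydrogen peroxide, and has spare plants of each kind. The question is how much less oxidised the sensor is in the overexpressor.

First establish which way DTT moves the ratio. In peroxidase-overexpressing or salicylic-acid-depleted tissue it can oxidise HyPer7, probably because reductive stress provokes peroxide production. Using that reading as the line's minimum would understate its oxidation and exaggerate the transgene's benefit.

Infiltrate both lines with 10 mM DTT or mock solution and read after three minutes. Reject DTT wherever the ratio fails to fall below mock, however steady it looks. Also test cytosolic ascorbate peroxidase (APX) co-expression against a control without it. Take Rmin from the single treatment that reproducibly lowers the ratio most, and never combine the two.

Measure Rmax three minutes after 10 mM peroxide, without the calibration APX, and confirm saturation over 0.1–10 mM. Then calculate the operational index 100 × (R − Rmin)/(Rmax − Rmin).

If the overexpressor has no valid minimum, apply the parent's endpoints to both lines and call the scale wild-type-referenced. If their maxima also differ, as added peroxidase makes plausible, report ratios relative to the parent's mock instead. Evidence for the reversal comes from transient expression in one species, so let your own mock comparison decide.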